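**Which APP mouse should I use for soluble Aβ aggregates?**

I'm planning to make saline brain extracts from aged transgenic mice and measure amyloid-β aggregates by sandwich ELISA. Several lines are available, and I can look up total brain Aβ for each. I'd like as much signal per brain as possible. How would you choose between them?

**Best answer:** Decide on your buffer, spin and antibody pair, then choose by signal under those conditions. Total Aβ can point the wrong way. At 18 months, tg-UppSwe has much less than tg-ArcSwe or tg-Swe, yet its 3D6-3D6 aggregate signal ranks first after 16,000 g and last after 100,000 g. For that age and assay, start with tg-UppSwe at the lower speed, if its mutant peptide suits you, and either other line at the higher. Otherwise, compare several brains per candidate in dilution series against wild-type, and take the best yielder in your fraction.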